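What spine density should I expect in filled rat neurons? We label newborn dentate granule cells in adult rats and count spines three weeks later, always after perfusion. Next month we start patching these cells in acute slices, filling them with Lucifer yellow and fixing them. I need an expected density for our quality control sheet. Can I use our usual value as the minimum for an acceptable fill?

That minimum could reject most of your good fills. In mice, immature adult-born granule cells can show about 45% lower density after patching, filling and slice fixation than after perfusion, even when intensely labeled.

You might expect an increase, since bright dye reveals thin spines and slicing can add spines in CA1. However, that gain concerns unpatched neurons of another type. New spines on young granule cells may retract, although this is unproven, and dye cannot reveal a spine that has gone.

Match your perfused baseline for cell age and dendritic layer, then multiply by 0.56. A baseline of 1.8 spines/µm would predict about 1.0. The factor rests on little evidence, could lie between 0.4 and 0.75 from sampling error alone, and has not been established in rats, so allow a wider range.

Before setting any cutoff, run a pilot with standardized time since slicing, filling duration and fixation. Divide mean filled density by mean perfused density and use that factor instead. If you later add treatments, compare within each preparation, expecting ratios to transfer better than densities.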